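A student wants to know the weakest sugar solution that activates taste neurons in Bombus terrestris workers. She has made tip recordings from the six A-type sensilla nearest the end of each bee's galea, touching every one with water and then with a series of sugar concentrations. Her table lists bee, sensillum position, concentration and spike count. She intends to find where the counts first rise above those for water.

**1. Which recordings should she analyze?**

She should use sensilla 1–3, counted from the tip, in every bee, and set aside 4–6. Those three fire more to plain water, and their water spikes cannot be sorted from the main sugar neuron's.

**2. Why not keep all six and correct for the background?**

The background changes along the series. Nonstimulating sugars such as lactose shut down water firing above roughly 10 mM. If her sugar does too, a count minus its blank equals sugar spikes gained minus water spikes lost. Blank subtraction and an additive position term both assume a fixed background, so they can raise the apparent threshold. Ignoring the blank can lower it, because water spikes pass for detection.

**3. How should she obtain and check the threshold?**

She should fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` to sensilla 1–3, with concentration as a factor. She then reports the lowest concentration significantly above water after multiplicity correction, plus the step below. Evidence for the positional pattern is limited, so she should confirm it in her water recordings before examining sugar responses.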